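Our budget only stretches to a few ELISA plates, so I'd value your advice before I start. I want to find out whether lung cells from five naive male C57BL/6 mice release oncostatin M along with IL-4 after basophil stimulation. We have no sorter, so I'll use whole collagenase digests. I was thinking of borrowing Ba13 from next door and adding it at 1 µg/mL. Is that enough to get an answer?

Whole digests are fine, but get some MAR-1 as well. At 1 µg/mL this FcεRIα antibody brings out both cytokines without enrichment or priming. Ba13 at the same concentration can leave them indistinguishable from controls, so you could spend your plates on a misleading negative.

Put a million cells in each well, in 200 µL of DMEM with serum. Results vary from one lab to another, so spare a few strips for comparing the clones on your first lung. Give separate wells MAR-1 at 1 µg/mL, Ba13 at 1 µg/mL, a higher Ba13 dose, each matching isotype, or nothing. Measure both cytokines at 3 hours, as background will be higher the next day.

If either Ba13 dose beats its isotype for both, the borrowed vial will do. If neither clone works, check basophil numbers, viability and your kits before using more mice.

For the remaining lungs, budget for MAR-1, isotype and unstimulated wells at 3 hours, and report the result as release from mixed lung cells.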